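A mouse geneticist would assume that when Southern blots and sequencing agree, a mutation has cleanly replaced the normal gene. Yet targeting can leave a normal copy alongside. Both tests read only local structure, and in heterozygotes the other chromosome supplies normal sequence anyway. I take from this that checks with one blind spot pass the same mistakes.

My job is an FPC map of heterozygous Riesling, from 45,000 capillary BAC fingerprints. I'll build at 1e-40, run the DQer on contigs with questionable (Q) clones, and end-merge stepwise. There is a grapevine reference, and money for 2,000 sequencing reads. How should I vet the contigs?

The handy checks all reuse the evidence that made the joins, so whatever fooled the assembly can fool them. The DQer and a stricter rebuild are my blot and sequencing: both judge band sharing. Unrelated clones that share many bands can join in the initial build and hold even at 1e-60. Auditing weak merges would miss them, and I'd undercount chimeras.

The DQer can leave contigs rich in Q clones, and that residue warns of chimerism. I'll rank by Q fraction, starting at about 20% or twice my average, and align repeat-masked end sequences from along each suspect to the reference. I'll split where at least two clones anchor to each of two distant regions, never on Q alone. Labs' results are mixed, so I'll also anchor random low-Q contigs and late merges, and compare confirmation rates.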